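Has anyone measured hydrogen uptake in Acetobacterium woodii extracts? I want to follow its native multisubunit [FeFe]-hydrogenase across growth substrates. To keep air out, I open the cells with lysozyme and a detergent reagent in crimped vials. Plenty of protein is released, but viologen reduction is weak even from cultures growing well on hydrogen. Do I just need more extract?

Test your lysis before adding more. Detergent protocols can release a multisubunit hydrogenase while destroying most of its activity. That evidence comes from one recombinant enzyme, so check whether it applies here. Divide a pellet between your reagent and sonication below 10 °C, giving both halves nitrogen-saturated buffer with 1 mM DTT and 2 mM FMN. Flush with argon throughout, which limits the aeration you are worried about. Then compare hydrogen-dependent rates per milligram against nitrogen controls. If sonication wins, use it with that buffer for every growth condition.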